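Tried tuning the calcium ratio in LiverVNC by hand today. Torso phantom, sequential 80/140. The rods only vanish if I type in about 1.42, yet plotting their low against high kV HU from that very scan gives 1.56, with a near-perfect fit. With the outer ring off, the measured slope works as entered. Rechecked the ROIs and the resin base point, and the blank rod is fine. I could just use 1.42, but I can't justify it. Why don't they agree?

Almost certainly because of LiverVNC's iodine beam hardening correction, which is on by default. It treats the ratio you type as a head-sized iodine value and adjusts it for object size, apparently upwards at sequential 80/140. Your 1.56 already includes the ring's effect, and calcium's ratio rises less than iodine's anyway. The applied ratio ends up too high, leaving the rods bright and concentrations low, and typing 1.42 cancels the excess. With the ring off, there is little adjustment.

1. Disable the correction and reprocess with 1.56. If the rods match the blank, that settles it. Recalibrate enhancement against concentration with it off, and measure a separate ratio and calibration for each size and mode.
2. Calculate the decomposition yourself from the ROI means. For each rod, subtract the resin values at both energies, then compute (1.56 × high − low)/0.56. Results near zero mean your slope is right and the difference lies in the software.
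3. If disabling it changes nothing, check that the module receives the same series you measured, then reduce its noise filtering and widen its HU limits, since the ring makes the 80 kV images much noisier.
4. If your own calculation leaves residuals, check whether the fitted line passes through the resin point. An excellent fit can hide an offset, so refit through that point.

If your version will not let you disable the correction, ask Siemens how it is applied. Meanwhile, 1.42 is defensible as an empirical setting for this size and protocol, once verified on rods you did not use for tuning. Do not carry it over to split-filter scans, where the ratio can fall with size instead.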